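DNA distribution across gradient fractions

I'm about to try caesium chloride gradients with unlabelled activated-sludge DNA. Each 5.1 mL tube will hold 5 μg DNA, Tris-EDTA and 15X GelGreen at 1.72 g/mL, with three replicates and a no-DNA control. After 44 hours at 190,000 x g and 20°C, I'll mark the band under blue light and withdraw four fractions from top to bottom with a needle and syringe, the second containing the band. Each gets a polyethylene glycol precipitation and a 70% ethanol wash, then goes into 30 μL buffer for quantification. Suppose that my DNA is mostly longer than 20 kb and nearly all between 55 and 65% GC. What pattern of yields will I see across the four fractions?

Buoyant density rises by about 0.001 g/mL for each percentage point of GC, so DNA of 55–65% GC spans roughly 1.714–1.724 g/mL before any dye binds. That is a narrow slice of the gradient, close to your starting density. Fragments longer than 20 kb diffuse slowly and focus well within 44 hours, so you should see one compact band. GelGreen may shift its position somewhat, but you are collecting the band where you see it, so this will not change which fraction receives it.

Polyethylene glycol precipitates microgram amounts of long DNA well, although some will be lost in pelleting and washing. Complete recovery of 5 μg in 30 μL would give about 167 ng/μL, which is your upper limit.

Expect a single strong peak in fraction two in all three replicates, containing most of the recovered DNA, probably a few micrograms. Fractions one and three should hold small amounts from the band edges and needle carryover, fraction four little or none, and the no-DNA control should read at background throughout.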